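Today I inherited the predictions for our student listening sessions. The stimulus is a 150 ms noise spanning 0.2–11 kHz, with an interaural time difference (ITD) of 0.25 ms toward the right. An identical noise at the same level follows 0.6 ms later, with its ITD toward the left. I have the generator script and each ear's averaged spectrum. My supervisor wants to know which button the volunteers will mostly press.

First I must check whether the level differences agree across all frequencies. With f in kHz, the right-ear gain is 2|cos(0.85πf)| and the left-ear gain is 2|cos(0.35πf)|. The right ear has a notch near 590 Hz, the left has one near 1,430 Hz, and the advantage keeps swapping. That should leave little net pull, so my answer is right, the leading side. Only shortening the delay toward 0.25 ms would make the levels consistently favor left.

Had I seen the neutral long-term phase and consulted just 500–750 Hz, I would have picked the wrong button. I would also have missed that the overlap favors the lead, plausibly because hearing emphasizes timing during envelope rises.

I will model that using gammatone bands from 0.2 to 1.5 kHz, dividing the interaural Hilbert phase difference by 2πf for momentary ITDs. Each band's envelope derivative, standardized per ear during the overlap, gives z. I will multiply the ears' weights, 1/(1+exp(−z)), and pool weighted histograms over bands and about 100 tokens. I expect a rightward shift, while the unweighted overlap should center near zero.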